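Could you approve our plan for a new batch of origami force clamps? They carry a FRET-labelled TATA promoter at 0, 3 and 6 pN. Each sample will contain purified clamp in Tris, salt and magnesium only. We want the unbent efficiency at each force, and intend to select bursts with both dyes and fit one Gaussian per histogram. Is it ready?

You are reading a molecule while it sits on a carrier, and in such arrangements an added component can combine with the carrier to give a signal that neither gives alone. With these clamps, adding a bending protein can bring up unexplained density near E = 0.4–0.5, easily mistaken for partial bending. That is why binding experiments need a comparison with free duplex plus protein, and a fixed-area background term if the density proves constant and confined to origami.

That background needs protein and origami together, however, and your tubes hold only clamps and buffer. These are the conditions in which a single Gaussian is the appropriate model. Run the series as written, and report each fitted centre as the unbent efficiency at that force.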